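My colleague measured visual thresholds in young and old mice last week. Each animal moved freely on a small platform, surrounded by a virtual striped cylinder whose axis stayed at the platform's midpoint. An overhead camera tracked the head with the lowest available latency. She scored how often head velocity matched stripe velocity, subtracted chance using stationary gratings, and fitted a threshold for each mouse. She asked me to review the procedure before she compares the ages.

These scores arise because mice reflexively turn their heads with drifting stripes. On rigs that also recenter the cylinder on the head, quick shifts can resemble looming and provoke jerks that shift it again, so recentering should be slowed and tuned on live animals. Her cylinder's axis stayed at the platform's midpoint, however. The tracker only recorded behavior, and its speed could not affect what the mice saw. She has no reason to add a delay or repeat the sessions, and she should compare the thresholds as planned.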